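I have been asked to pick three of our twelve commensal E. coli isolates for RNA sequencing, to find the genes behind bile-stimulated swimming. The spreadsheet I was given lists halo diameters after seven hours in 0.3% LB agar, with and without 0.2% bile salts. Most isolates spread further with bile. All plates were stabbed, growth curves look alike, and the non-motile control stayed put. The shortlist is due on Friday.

The usual approach would be to rank isolates by the ratio of bile halo to control halo, but that assumes the two gels are equivalent. Bile salts can soften 0.3% agar even at 0.1%, and a weaker gel should let unchanged swimmers travel further. I could end up sequencing a response that does not exist. Stabbing and growth curves do not address this, and non-motile cells may stay put in either gel.

The evidence for softening is qualitative and limited to one preparation, so I have no correction factor. These are the precautions I will take.

1. I will pour uninoculated bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre, alongside bile-free plates with 3.0 g. At assay temperature, I will compare how far identical small beads sink in a fixed time. If our bile leaves firmness unchanged, the agar needs no adjustment.
2. Otherwise, I will repeat the assay with the bile recipe closest to the control in firmness. Matching by halo size would erase the effect I want. Pore structure may still differ, so I will include neighbouring agar concentrations with and without bile.
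3. I will grow cells to mid-log phase with and without bile, wash gently, inoculate identical bile-free plates immediately and read them early. This removes the gel difference, although a null result could mean that the response faded.
4. I will film cells grown and kept in broth with or without bile, scoring motile fraction and speed (path length divided by time). This counts most, because exposure continues without any gel.
5. I will plot halo expansion rate against firmness. One shared curve would mean softening could explain the spreading, while separation at comparable firmness would support a biological effect.

I will shortlist isolates whose swimming increases in broth. Until then, the spreadsheet shows only increased spreading of unresolved cause.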